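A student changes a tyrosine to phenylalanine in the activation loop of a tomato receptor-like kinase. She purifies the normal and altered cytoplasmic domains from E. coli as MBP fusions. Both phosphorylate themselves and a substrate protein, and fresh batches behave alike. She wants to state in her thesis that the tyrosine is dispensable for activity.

**1. What has she shown so far?**

She has shown that the mutant works when attached to MBP. That partner may prop up a marginal protein, which could be nearly dead on GST although wild type works with either. Fresh batches cannot reveal this.

**2. Which experiment matters most now?**

She should purify wild type, mutant and kinase-dead protein with each tag in parallel, and also assay portions with the tag removed. Using equal molar amounts and linear rates for both reactions, she calculates (mutant − dead) / (wild type − dead) per format. Activity retained throughout means the substitution is tolerated. Differences exceeding batch variation indicate construct dependence and call for checks of stability, aggregation and loop phosphorylation.

**3. If the tags disagree, which should she believe?**

The evidence is too sparse to favour either, so she should report both. She can test biological function in null plants using the native promoter, with a wild-type rescue at comparable protein abundance. Failure to complement could reflect either a regulatory or a catalytic defect.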